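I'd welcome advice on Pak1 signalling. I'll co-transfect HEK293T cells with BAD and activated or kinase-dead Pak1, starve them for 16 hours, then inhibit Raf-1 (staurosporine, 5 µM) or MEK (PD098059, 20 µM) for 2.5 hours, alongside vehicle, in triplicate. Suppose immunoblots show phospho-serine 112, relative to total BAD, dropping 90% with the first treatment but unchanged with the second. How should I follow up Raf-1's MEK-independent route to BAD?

Staurosporine at 5 µM is a broad kinase inhibitor, so it cannot single out Raf-1. That dose is roughly a hundred times or more what inhibits many kinases in vitro, including Pak1 itself and the serine 112 kinases PKA and RSK. You would expect a 90% drop even if Raf-1 played no part, and 2.5 hours may also begin to trigger apoptosis. The result therefore would not establish a Raf-1 route.

I would first deplete Raf-1 by knockdown or knockout and ask whether activated Pak1 still raises phospho-serine 112 above the kinase-dead control. If the response disappears, compare rescue by wild-type and kinase-dead Raf-1. A more selective inhibitor such as GW5074 could provide support, but check a PKA readout such as phospho-VASP alongside it, since inhibiting that pathway would mimic Raf-1 dependence.

The PD098059 result suggests MEK independence, provided phospho-ERK falls in the same lysates. If that holds and only active Raf-1 rescues, test direct phosphorylation with purified Raf-1 and BAD.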